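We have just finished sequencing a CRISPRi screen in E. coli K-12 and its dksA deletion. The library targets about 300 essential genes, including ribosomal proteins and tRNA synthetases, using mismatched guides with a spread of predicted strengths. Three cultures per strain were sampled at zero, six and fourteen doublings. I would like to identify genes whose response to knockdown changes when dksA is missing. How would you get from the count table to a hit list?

Compare the strains' fitted fitness at zero predicted guide strength, in addition to the area between their curves, and keep hits from either comparison. Your translation genes may be so sensitive that modest repression already takes both strains to the fitness floor. If the deletion sensitizes them further, only the weakest guides will show it, and that narrow gap contributes almost no area.

Start by converting the fourteen-doubling counts to log2 fold changes relative to non-targeting guides. Put strength s on a scale of 0 to 1.

Next, fit f(s) = B/(1 + exp(−H(s − M))) to each gene in each strain, where B is the depletion plateau, H the steepness and M the midpoint. Permit negative M and leave f(0) unconstrained, since a guide rated zero may still repress. Retain genes that are heavily depleted throughout.

Define D(s) = f_deletion(s) − f_parent(s). For all genes, record both the mean of D across strengths and D(0). If a gene lacks guides near zero, substitute the lowest strength represented in both strains. Negative values indicate a greater cost in the deletion.

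Obtain 95% intervals from posterior draws or a paired bootstrap, including variation between cultures. Nominate a gene when either interval excludes zero, and control false discoveries across both sets of tests. Your hit list is the union, annotated with direction and score. Never filter the D(0) hits by area.

Then plot deletion against parent for each measure. Most genes should sit on the diagonal. Assess hits against any global shift, but be careful about subtracting it, because sensitive genes could really be shifting together.

Check that each D(0) hit rests on several concordant weak guides above the detection limit. Where even these saturate in both strains, try the six-doubling samples or leave the gene unresolved.

Finally, remake your best hits individually with weak, strong and non-targeting guides, as this score has had little individual validation. The strong guide should hurt both strains, while the weak one tells them apart.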